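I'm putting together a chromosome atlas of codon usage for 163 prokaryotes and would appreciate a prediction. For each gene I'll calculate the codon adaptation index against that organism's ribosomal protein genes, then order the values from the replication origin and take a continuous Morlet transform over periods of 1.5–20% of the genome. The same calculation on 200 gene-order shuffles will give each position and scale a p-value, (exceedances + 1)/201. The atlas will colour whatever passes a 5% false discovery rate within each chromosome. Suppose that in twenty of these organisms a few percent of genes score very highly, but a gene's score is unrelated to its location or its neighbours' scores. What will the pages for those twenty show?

I'll start with what a Morlet filter does to a very high-scoring gene. It turns the spike into a local ripple, and a few spikes that happen to be suitably spaced can make a convincing patch of power. The raw maps for these twenty will therefore look blotchy, perhaps even periodic.

Would those patches pass the test? Every shuffle contains the same extreme scores and goes through the same filter, with the same edges. Since score is unrelated to position or neighbours, the real order is statistically just one more shuffle. Its ripples are no stronger on average, so the p-values are valid however skewed the scores are.

Next I wonder about chance hits arriving in clumps, because adjacent positions and scales are correlated. About 5% of the map will have uncorrected p-values below 0.05, but the smallest possible value is 1/201, or about 0.005. Under Benjamini-Hochberg at 5%, roughly a tenth of the map would have to reach that floor, or a fifth reach 0.01, and so on, before anything was coloured. Chance puts only about 0.5% at the floor on average, so even with clumping that will be rare. The same hurdle could hide small real patches in other organisms, but these twenty have none to lose.

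I expect the twenty pages to be blank, or very nearly all blank, correctly showing no spatial pattern. An odd page with a chance patch is compatible with the error rate, roughly one in twenty at most and probably fewer, but the high-scoring genes will not produce systematic bands.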